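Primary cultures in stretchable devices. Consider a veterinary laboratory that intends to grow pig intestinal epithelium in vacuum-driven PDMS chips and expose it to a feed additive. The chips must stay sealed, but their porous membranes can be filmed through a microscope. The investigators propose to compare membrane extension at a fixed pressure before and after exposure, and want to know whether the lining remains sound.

Establish first whether removing the pig cells speeds the membrane's recoil. Mature Caco-2 epithelium prolongs recoil by about half without measurably altering extension, so the proposed comparison would miss such a layer. Primary tissue may behave likewise. Results differ among laboratories, which makes a local test essential.

Verify a linear pressure–strain relation, focus at rest, and release abruptly from about 10% stretch. Begin with recordings of at least five seconds at ten or more frames per second. Obtain crosswise strain from pore spacing, fit its natural logarithm against time, and calculate τc = −1/slope.

Using fixed pneumatics and three or four mature chips, repeat this before and after a sham flush, then an hour after trypsin with the cells rinsed out. Treat a coated, unseeded chip in parallel.

If only cell loss lowers τc beyond the scatter, compare τc with permeability across graded additive exposures, including an untreated chip. Adopt it, relative to a final cell-free reading, when the two agree. Otherwise, assess the additive with conventional barrier assays.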